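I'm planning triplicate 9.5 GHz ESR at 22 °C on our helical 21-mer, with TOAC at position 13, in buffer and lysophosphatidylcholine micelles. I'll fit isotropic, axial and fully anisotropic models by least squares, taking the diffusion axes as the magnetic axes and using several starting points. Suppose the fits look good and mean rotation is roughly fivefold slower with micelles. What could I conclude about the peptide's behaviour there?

I start with what these models assume. They suit a nitroxide fixed to a body that tumbles with a single diffusion tensor. Flexible side-chain labels strain that assumption, but TOAC's ring includes the backbone alpha carbon, so it should follow the helix around residue 13 closely.

My first concern is setting the tilt between the magnetic and diffusion axes to zero. In a helix, TOAC's magnetic z axis lies fairly near the helix axis, roughly 10-25 degrees away, so the approximation is imperfect but reasonable. A helical 21-mer is also only about 3 nm long, and spins perhaps two or three times faster about its long axis than end over end. Misassigning the axes mixes those rates and could distort the individual components or the choice between axial and fully anisotropic fits. I would expect the mean to move by tens of percent, though, far short of fivefold. Refitting with a 20 degree tilt would show the sensitivity.

Could the detergent simply thicken the solution? At the usual tens of millimolar, micelles occupy a few percent of the volume or less and raise viscosity by a similarly small amount. That cannot explain the change either.

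As a check on scale, I estimate a correlation time of roughly 0.5-1 ns for the free peptide, so fivefold slower means about 3-5 ns, a range where 9.5 GHz spectra are very sensitive. A whole lysophosphatidylcholine micelle takes a few tens of nanoseconds to tumble, so a bound peptide at that rate would retain appreciable motion of its own.

I would conclude that the peptide associates with the micelles and that the backbone around position 13 reorients roughly five times more slowly there. Good single-component fits without leftover sharp lines would indicate that most of it is bound. I would treat the individual tensor components as model-dependent, and would need separate measurements for insertion depth or orientation.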